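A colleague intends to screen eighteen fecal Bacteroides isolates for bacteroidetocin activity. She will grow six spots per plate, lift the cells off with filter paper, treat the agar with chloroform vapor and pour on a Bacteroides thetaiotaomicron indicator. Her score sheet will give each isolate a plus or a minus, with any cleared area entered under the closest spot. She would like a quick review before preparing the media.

The scoring rule needs to change. With this procedure, strains making bacteroidetocin A or B often leave ragged streaks and patches of inhibition, sometimes well away from their own spot. The closest isolate may be inactive, while the real producer receives a minus. Wider spacing is no safeguard, because the reach of the patches is unknown.

She can keep shared plates for the first pass, provided any known producer gets its own dish. She should outline the spots before blotting, examine the entire lawn, and leave irregular clearing unassigned even where it covers an outline.

Every possible source should then be retested alone on duplicate plates, beside a plate with no producer that receives the same blotting, chloroform and overlay. Gaps in that control mean the technique needs fixing. With an intact control, she should score compact zones normally and leave the original patch unconfirmed if nothing clears. If stray clearing returns only with a particular isolate, she should give it the plus and plate it separately thereafter.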